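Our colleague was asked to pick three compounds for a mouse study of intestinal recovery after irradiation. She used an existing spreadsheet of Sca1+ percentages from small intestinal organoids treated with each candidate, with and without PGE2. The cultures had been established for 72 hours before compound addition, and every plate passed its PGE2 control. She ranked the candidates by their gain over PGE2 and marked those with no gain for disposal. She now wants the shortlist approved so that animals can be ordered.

The order should wait until the candidates have been tested on Day 1. The spreadsheet ranks their activity in established organoids, and it may put useful enhancers at the bottom.

Newly plated organoids pass through an injury-like period in which YAP is active. It lasts around 72 hours, so these compounds arrived as it was ending. Direct YAP activators might still score well, while compounds that prolong an existing response could score zero. The latter could matter in an injured gut. The plate controls offer no protection, because PGE2 induces Sca1 both during and after this period.

Rebuild the shortlist in this order.

1. Keep all stocks, and relabel the rejected entries as lacking enhancement on Day 3, with early addition still untested.
2. Follow nuclear YAP in untreated wells each day through Day 4 to verify when it declines.
3. Plate fresh fragments and add candidates at their original concentrations the next day. Include vehicle and 500 µM melatonin, which checks whether the schedule can reveal potentiation.
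4. Renew treatments on Day 2 with or without 500 nM PGE2, lowering that dose if it saturates. Measure Sca1+ cells among live cells on Day 3, with all controls harvested together.
5. Calculate (combination − PGE2 alone) − (candidate alone − vehicle) for each biological replicate. This also removes the candidate's independent effect, which the original ranking counted as enhancement.
6. Check reproducible positives for Clu expression and cell death. Fewer buds alone may reflect reversible quiescence.
7. For finalists and important rejections, compare Day 1 and Day 3 starts of equal duration, including active YAP and its targets.

The ranking may survive, since dependence on early addition is known only for high-dose melatonin. Organoid timing also does not supply a dosing schedule for mice. Choose the three once the early results are available.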